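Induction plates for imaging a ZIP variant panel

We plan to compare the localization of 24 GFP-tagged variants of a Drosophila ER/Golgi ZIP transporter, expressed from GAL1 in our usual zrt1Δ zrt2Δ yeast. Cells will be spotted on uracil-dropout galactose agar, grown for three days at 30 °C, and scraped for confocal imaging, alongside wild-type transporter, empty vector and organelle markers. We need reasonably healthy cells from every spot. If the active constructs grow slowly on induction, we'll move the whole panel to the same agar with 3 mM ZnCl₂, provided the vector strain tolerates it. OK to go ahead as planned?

The galactose plates and the zinc fallback need judging separately. Your strain lacks its main zinc uptake systems, but it generally manages on unchelated synthetic medium, and the vector spot will show whether your batch supports it. Three-day spots will contain some starved or dead cells that autofluoresce, but sampling the growing edge and comparing with vector deals with that.

The harder question is what slow growth of the active constructs would mean. Adding zinc assumes they are short of it. Yet GAL1-driven overproduction of a membrane protein can slow growth by burdening the ER, and a working transporter can do so by shifting metal between compartments. Some fly secretory pathway ZIPs also handle iron. All of these produce the same small spot, and if vector grows well beside it, inadequate zinc in the agar is hardly the leading explanation.

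Nor would vector tolerance show that 3 mM is safe. ZIPs typically move zinc into the cytosol, and an overexpressed ER/Golgi protein can spill onto the plasma membrane. Active variants could therefore admit zinc that the uptake-deficient vector strain largely keeps out. Your check could pass while the very constructs you meant to rescue get sicker. Their distorted organelles and vacuolar GFP would then look like variant-specific localization, with the inactive variants appearing deceptively normal. That is a risk rather than a certainty, but it falls directly on your comparison.

So go ahead with the ordinary galactose plates, but replace the fallback. If the active constructs grow poorly, grow the whole panel and its controls in uracil-dropout raffinose, add galactose during log phase, and image after about four hours. The cells then build their biomass before making the transporter, which helps whichever mechanism is responsible. I am fairly confident that this will give you healthier and more comparable cells than adding zinc would.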